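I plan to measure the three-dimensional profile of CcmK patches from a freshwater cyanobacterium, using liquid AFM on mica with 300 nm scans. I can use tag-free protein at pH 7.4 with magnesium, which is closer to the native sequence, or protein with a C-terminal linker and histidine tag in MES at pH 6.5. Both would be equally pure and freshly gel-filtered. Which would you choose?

Your options differ in how the specimen is held, as well as in sequence. A flexible object attached across its whole face has little choice but to follow the surface beneath it, while one held on short, loose lines can still tilt and bow.

Tag-free CcmK is likely to be in the first position. It can need magnesium and several times more protein to assemble on mica, and the sheets can then be flat, probably because of direct adhesion. The separate effects of tag, magnesium and loading haven't been disentangled, but the risk is that your more native sample understates the curvature you want to measure.

Choose the tagged protein, and keep the whole linker as its tether. Your MES at pH 6.5 is suitable, because adsorption improves markedly below pH 7 as the histidines gain charge. Add no divalent cations, begin with 50–100 ng, and adjust in small steps, since coverage can jump from nothing to a full carpet. Allow tens of minutes, then take profiles across isolated patches, using the neighbouring bare mica as zero. The layer should sit around a nanometre higher than the hexamer's structural thickness. Should binding be poor, lower the pH to 6.0 before reaching for magnesium.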